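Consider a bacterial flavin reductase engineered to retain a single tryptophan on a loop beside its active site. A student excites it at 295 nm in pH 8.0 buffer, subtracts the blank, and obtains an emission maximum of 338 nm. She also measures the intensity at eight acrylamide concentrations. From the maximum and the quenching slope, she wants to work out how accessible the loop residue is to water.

The standard analysis assigns every photon to tryptophan, but 295 nm excludes tyrosine only while it is neutral. Tyrosinate absorbs there and emits at 340-345 nm.

Acid-base equilibrium gives an ionized-to-neutral ratio of 10^(pH − pKa), so the ionized fraction is 1/(1 + 10^(pKa − pH)). At pH 8, this is 0.3% for a pKa of 10.5, but half if the protein lowers that pKa to 8.

Intensities add, so F = F(Trp) + F(tyrosinate), and the second term draws the maximum toward 345 nm. With intensity fractions f₁ and f₂ and quenching constants K₁ and K₂, quencher at concentration Q gives F/F₀ = f₁/(1 + K₁Q) + f₂/(1 + K₂Q). At small Q, F₀/F ≈ 1 + (f₁K₁ + f₂K₂)Q. A mixture thus yields a line too, and its slope cannot identify tryptophan's K₁.

She must therefore estimate f₂ independently, by measuring a tryptophan-free variant at equal concentration, pH and settings. If f₂ is negligible, the standard analysis holds. Otherwise, subtraction is only approximate, because mutation can change the background. She should then substitute 7-azatryptophan, excite at 310 nm and detect near 380 nm, verifying that unlabelled enzyme gives no band.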